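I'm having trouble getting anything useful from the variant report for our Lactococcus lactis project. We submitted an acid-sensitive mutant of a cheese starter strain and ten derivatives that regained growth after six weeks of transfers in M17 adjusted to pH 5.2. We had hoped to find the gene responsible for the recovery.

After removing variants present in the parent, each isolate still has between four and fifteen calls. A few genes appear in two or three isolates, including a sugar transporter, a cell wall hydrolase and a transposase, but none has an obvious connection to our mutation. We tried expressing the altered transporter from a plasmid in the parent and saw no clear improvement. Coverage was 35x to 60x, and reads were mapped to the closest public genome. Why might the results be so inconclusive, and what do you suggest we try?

Most likely, six weeks of transfers selected general adaptation to M17, obscuring any true suppressors. The analysis could also have missed insertion sequence hops, amplifications or genes absent from the public reference, or recovery may require several mutations. Your transporter test is inconclusive because the native copy would mask a loss of function.

1. Compare isolates, parent and wild type at pH 5.2 and 7. Similar gains at both suggest general adaptation.
2. Check the original mutation for reversion, which parental filtering can hide.
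3. Assemble the parent with long reads, remap with breseq and group hits by pathway, including genes hit only once. The transposase calls may be mismapping.
4. Take three or four wild-type lines through the same transfers, then sequence their ancestor and one clone each. Genes hit in both backgrounds probably reflect general adaptation, so prioritise pathways hit only in the mutant lines.
5. Test candidates by chromosomal replacement.

If nothing emerges, plate independent cultures at a pH that just prevents the mutant's growth but permits the wild type's, and sequence early colonies.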